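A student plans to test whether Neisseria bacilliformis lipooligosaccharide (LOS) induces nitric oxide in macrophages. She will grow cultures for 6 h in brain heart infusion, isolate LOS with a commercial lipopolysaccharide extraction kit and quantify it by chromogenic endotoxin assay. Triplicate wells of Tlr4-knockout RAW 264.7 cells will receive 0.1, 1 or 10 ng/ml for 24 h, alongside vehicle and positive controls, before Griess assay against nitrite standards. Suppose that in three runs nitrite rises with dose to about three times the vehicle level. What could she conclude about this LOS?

Let's imagine she reports that this LOS induces nitric oxide, and that turns out to be wrong despite good controls. Working backwards, the nitrite standards show that the Griess assay works, the positive control shows that the cells can respond, and the vehicle shows that the diluent is inactive. None of them tells us which molecule in the extract did the stimulating.

Now we look at the cells. Macrophages detect extracellular LOS through its lipid A, using TLR4 and MD-2, and these cells lack TLR4. Pure LOS should leave nitrite at about the vehicle level. Caspase-11 can sense lipid A in the cytosol, but nanogram doses without a delivery agent are unlikely to engage it, and its main output is pyroptosis.

That takes us back to the extraction. Kit preparations commonly carry lipoproteins, and Neisseria also has abundant porins. Both can stimulate TLR2, which these cells retain, and their concentrations would rise with every increase in LOS dose. Could there be enough? A trace contaminant in a true 10 ng/ml would be marginal, especially DNA, which needs far higher concentrations. But lipoproteins can act at around nanogram per millilitre levels, and her assay measures endotoxin activity, so it does not tell us how much total material she added. Tripling a low baseline also takes only modest stimulation. Residual TLR4 function could give the same result, although that is unlikely in a validated knockout.

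We can conclude only that her preparation contains an apparently TLR4-independent stimulus, most likely co-extracted lipoprotein. She cannot attribute the response to LOS itself. She should repurify it by deoxycholate-phenol extraction and compare the material before and after on parental and knockout cells, including TLR2 blockade and ultrapure LPS to check the knockout. We would expect the knockout response to disappear, while genuine LOS activity would persist in the parental cells.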